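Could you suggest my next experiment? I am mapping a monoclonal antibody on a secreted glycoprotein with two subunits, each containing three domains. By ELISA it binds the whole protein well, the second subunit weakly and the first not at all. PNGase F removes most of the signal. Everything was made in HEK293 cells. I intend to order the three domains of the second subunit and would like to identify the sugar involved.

Subdividing only the positive subunit is customary, but it can discard the answer. An antibody can miss a subunit yet bind strongly to a domain inside it, even when both come from the same host. How often is unknown, so test all six domains beside the whole protein.

Treat any positive domain as a lead, since it may offer glycans the antibody does not normally need. Remove each of its N-glycosylation sites separately, including those carrying complex glycans. Before naming a contact, confirm that the damaging mutations, alone and combined, also weaken binding to the intact protein.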